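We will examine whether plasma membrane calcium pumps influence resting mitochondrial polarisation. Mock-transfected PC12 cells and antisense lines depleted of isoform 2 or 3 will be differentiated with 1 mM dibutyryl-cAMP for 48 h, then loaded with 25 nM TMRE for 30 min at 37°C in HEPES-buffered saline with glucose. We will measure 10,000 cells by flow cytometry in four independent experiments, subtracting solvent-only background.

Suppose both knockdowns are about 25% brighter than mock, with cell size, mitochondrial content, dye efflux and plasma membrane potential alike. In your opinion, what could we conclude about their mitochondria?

I first need to know whether brighter means more polarised. TMRE can quench itself in the matrix, and depolarisation then briefly brightens a cell as dye escapes into the cytosol. That generally needs higher loading concentrations, roughly 50 to 100 nM or more, whereas 25 nM is in the usual non-quenching range. It is also a transient response to an acute change. Mitochondria that were less polarised throughout a 30 minute load would simply take up less dye, and any slight quenching would shrink a real increase. I therefore don't find unquenching a credible explanation.

Cell size, mitochondrial content, efflux and plasma membrane potential are alike, which leaves mitochondrial potential as the natural cause. Solvent-only subtraction does leave some potential-independent staining, but this is normally a small share of the signal and would have to rise greatly to add 25%. An FCCP-treated sample would quantify it.

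I would conclude that depleting either isoform modestly raises resting mitochondrial polarisation in these differentiated cells. At about 61 mV per tenfold accumulation, a 1.25-fold signal suggests a matrix roughly 6 mV more negative, though that is an uncalibrated estimate. It doesn't tell me whether the cause is greater respiration, lower ATP turnover or less proton leak.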